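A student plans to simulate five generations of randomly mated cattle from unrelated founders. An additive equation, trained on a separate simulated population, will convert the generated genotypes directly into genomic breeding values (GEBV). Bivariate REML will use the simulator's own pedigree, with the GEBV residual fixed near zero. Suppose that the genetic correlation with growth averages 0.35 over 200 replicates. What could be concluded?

Model answer: An unlucky draw is the obvious concern, but averaging 200 replicates deals with it. A subtler one is that a variance is dictated to the fit. When such a value is wrong, the free parameters shift to compensate. In real herds, genotyping, imputation and parentage errors probably help to pull GEBV heritability well below one, and forcing that noise into the genetic variance should depress the correlation.

This needs a mismatch between the genotypes and the recorded inheritance. Here both come straight from the simulator, so each GEBV is an exact additive trait, passed down a known pedigree. Its residual really is zero.

The student can keep the model and conclude that the equation's accuracy in this simulated population is about 0.35, quoting the standard error across replicates.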